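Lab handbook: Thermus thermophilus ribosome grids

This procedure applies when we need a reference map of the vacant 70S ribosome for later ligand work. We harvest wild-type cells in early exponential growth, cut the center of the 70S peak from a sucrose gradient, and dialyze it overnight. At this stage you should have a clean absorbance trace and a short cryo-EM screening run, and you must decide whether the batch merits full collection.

1. Inspect the images for 100S dimers, however clean the trace. Thermus makes long hibernation promoting factor (HPF), which has two ribosome-binding domains per protein dimer. It can ride through the gradient on one ribosome and probably bind a second afterward.
2. Label dimers (D) and monomers (M) by eye, then compute 2D/(2D+M) for the proportion of ribosomes paired on this grid. Routine picking in tight boxes can hide the partners. Measure every batch, since this behavior is extrapolated from Lactococcus lactis.
3. Average the pairs in a larger box. A recurring 30S–30S junction distinguishes true dimers from accidental neighbors.
4. If you find dimers, test for HPF by mass spectrometry and rerun the dialyzed sample on a gradient. A fresh 100S peak shows that they exist before freezing.
5. For a vacant, dimer-free reference, switch to a strain without HPF. A narrower cut is unlikely to help, because the HPF-bearing monomers lie within the 70S peak.
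6. Keep any dimer-rich grids, as they can supply particles for hibernation projects.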